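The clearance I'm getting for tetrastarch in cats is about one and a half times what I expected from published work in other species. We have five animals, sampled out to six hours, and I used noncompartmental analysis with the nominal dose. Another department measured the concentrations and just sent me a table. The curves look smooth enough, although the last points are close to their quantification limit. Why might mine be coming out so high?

It may well be real. Clearance per kilogram tends to rise as body size falls, and ordinary allometric scaling predicts about 1.5 times the value in a 4 kg cat as in a 20 kg dog. Scale the published total clearances by body weight to the power 0.75 before comparing. Species differences in amylase activity could contribute too.

The likeliest artefact is an underestimated AUC. Six hours can miss the slow terminal phase, inflating clearance relative to studies lasting 24 hours or more. Refit with and without the last point, using at least three points, and be cautious if more than 20% of the area is extrapolated. A small percentage won't exclude a missed phase, so also compare dose-normalised AUC over the same six hours where possible. Make sure your area includes the infusion period.

Next, check the dose against pump records or bag weights, since fluid left in the line inflates apparent clearance. A 6% product contains 60 mg/ml.

Finally, ask the other department about their method, calibrator, recovery from cat plasma, baseline subtraction and handling of unquantifiable values. Glucose standards or uncorrected losses give smooth but low curves. Sending them blank plasma spiked with your product would test this quickly. An enzymatic assay can pass that test and still read low throughout, because it sees only unsubstituted glucose and circulating HES quickly becomes more substituted. That could explain part of your gap if the published values came from total-glucose assays. The effect in cats is uncertain, so check a few samples with o-toluidine, which detects both forms.

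If those checks pass, report individual clearances with the assay and sampling window stated, and next time add 12 and 24 hour samples with a more sensitive assay.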